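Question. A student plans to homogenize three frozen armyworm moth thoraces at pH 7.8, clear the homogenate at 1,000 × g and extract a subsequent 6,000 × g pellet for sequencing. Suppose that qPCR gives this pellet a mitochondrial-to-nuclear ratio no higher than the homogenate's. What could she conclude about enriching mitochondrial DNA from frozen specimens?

Model answer. Her fraction is defined solely by how fast it sediments, and any separation on one property can group unlike things. In enzyme-treated milk, for example, whey protein peaks on a chromatogram can grow while those proteins decline, probably because cross-linked products emerge alongside them.

Her pellet likewise holds more than its label implies, so blaming freezing could mean abandoning usable specimens. In moth thorax, much nuclear DNA escapes the first spin and sediments at 6,000 × g. She can conclude only that this pellet is unenriched.

She should spin its supernatant at 13,000 × g for 10 minutes at 4 °C and extract that pellet instead, tuning the intermediate force by qPCR for the best final ratio with enough DNA for a library.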